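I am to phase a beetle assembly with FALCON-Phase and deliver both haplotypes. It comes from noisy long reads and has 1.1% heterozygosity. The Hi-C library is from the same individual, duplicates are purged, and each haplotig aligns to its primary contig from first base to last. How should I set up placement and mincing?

The obvious worry is that Hi-C from another animal would carry different alleles, but this library comes from the assembled beetle.

What makes me pause is that material passes through a selective step before I describe the whole. Such steps skew the result when they remove one kind of material, as rinsing salt from a soil's mineral fraction also carries off carbon.

Here the selection is by alignment. FALCON-Phase keeps only each haplotig's aligned span, so structurally different haplotypes can lose tens of megabases of unmatched ends, and placement then needs editing to retain full lengths.

But that requires ends that don't align, and mine all do. The aligned span already starts at zero and finishes at the haplotig's full length, so the edit would write the same coordinates. I'll place and mince with the defaults, map the Hi-C reads, phase, and deliver the outputs.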